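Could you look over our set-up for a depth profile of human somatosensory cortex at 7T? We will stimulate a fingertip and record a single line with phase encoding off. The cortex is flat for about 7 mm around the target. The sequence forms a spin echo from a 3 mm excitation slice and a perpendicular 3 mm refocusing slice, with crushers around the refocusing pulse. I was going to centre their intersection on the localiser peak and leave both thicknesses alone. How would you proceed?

I would proceed as you propose. Lines can greatly exceed their prescribed width when they are formed by the gap between thick saturation slabs, whose soft edges leave neighbouring tissue partly unsuppressed. Your echo comes from the intersection of two thin slices, so there is no slab gap to calibrate or push into overlap.

Keep both thicknesses at 3 mm, centre the intersection on the peak, and point the readout perpendicular to the cortical surface. Take your usual phase-encoded image to confirm placement, then turn phase encoding off and collect the stimulation runs.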